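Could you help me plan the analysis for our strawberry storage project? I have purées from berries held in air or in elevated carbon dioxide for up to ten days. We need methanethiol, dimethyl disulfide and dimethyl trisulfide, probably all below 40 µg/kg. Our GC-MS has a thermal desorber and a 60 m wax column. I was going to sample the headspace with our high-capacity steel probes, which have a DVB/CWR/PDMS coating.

Set those probes aside and sample with a thin-film SPME device and a single glass-jacketed PDMS stir bar together. Despite their carbon phase, your probes could miss methanethiol at many times your expected level. Steel-cored probes may also raise polysulfide signals, distorting your storage comparison. Oxidation at the steel would account for both effects, but is only a hypothesis. The film offers a large surface, and the bar adds capacity.

Begin by conditioning both at 230 °C in nitrogen for one hour, extending this to three hours between uses. Weigh 3 g of purée into a 20 mL vial, add internal standard, and seal with both devices suspended above it at a consistent height. Allow 150 minutes at 40 °C, because cooler extraction costs recovery and precision. Skip stirring, which may limit oxidation, although that benefit is untested.

Load both into the same tube and desorb splitless at 50 mL/min. Start with 1.5 minutes at 30 °C, climb at 100 °C/min, and finish with five minutes at 240 °C. Collect on Tenax TA at −10 °C, then take the trap to 240 °C for five minutes with splitless transfer to your column. Treat these as serviceable starting settings.

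This has not worked equally well in every laboratory, so prove it with your film and detector before using the stored samples. Spike spare purée with about 10 µg/kg of methanethiol and nothing else. You want a thiol peak with no gain in either polysulfide. Also compare times between 60 and 180 minutes, going no longer once response flattens or scatter increases.

Finally, build calibration curves in purée. Divide the standard deviation of the lowest standard's response by the slope, then multiply by three for detection and ten for quantitation. Back any claim under 5 µg/kg with spikes, especially for methanethiol, whose response is nearly two orders of magnitude weaker.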